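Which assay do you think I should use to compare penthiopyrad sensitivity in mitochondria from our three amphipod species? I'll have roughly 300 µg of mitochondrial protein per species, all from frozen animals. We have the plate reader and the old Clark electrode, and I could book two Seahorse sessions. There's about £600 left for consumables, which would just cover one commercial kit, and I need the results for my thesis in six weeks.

I'd use a homemade succinate:cytochrome c reductase (II+III) assay on the plate reader. It works on frozen material, should fit your budget and needs no added quinone, which competes with penthiopyrad and could bias each species differently. The Clark electrode needs too much protein, Seahorse leaves little room for optimisation, and kits may bypass the quinone site or use antibodies that miss amphipods.

1. Order the reagents now, and divide the mitochondria into single-use aliquots.
2. Spend about 50 µg per species finding a linear rate and rough potency, trying 0.5 to 3 µg per 100 µL well. Match uninhibited activity across species, since it affects the IC50.
3. Preincubate for 15 minutes at 25°C in 25 mM phosphate, pH 7.4, with 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone, then with penthiopyrad, keeping DMSO at 1% throughout.
4. Start with 50 µM oxidised cytochrome c, and follow 550 nm for ten minutes.
5. Run eight concentrations plus vehicle and 20 mM malonate controls, in duplicate on three days. At 2 µg per well, that uses 120 µg per species.
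6. Penthiopyrad can also inhibit complex III, so run one curve per species (about 40 µg) with 20 mM glycerol-3-phosphate replacing succinate and an antimycin blank. A much higher IC50 attributes your result to complex II.

Subtract the malonate rate and compare log IC50s with confidence intervals, noting that repeats from one pool are technical replicates. If the signal is weak, use half-area plates to roughly double the path length.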